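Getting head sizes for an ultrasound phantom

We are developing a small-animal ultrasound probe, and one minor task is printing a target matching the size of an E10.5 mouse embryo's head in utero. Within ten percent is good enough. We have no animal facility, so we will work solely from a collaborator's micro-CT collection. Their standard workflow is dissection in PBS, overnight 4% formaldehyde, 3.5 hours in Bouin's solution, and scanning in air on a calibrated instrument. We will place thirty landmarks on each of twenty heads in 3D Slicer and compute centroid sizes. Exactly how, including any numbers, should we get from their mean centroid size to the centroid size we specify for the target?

It helps to follow one head from the uterus to the scanner. It begins as very watery tissue surrounding fluid-filled brain vesicles. It is then dissected, fixed overnight, placed in acidic Bouin's solution and exposed to air. The scan records the head at the end of that journey, while our target must match the beginning.

The measurement itself is unlikely to cost us ten percent. The scanner is calibrated, random landmark errors largely average out, and twenty heads give a reasonable mean despite differences in developmental stage. Centroid size is the square root of the summed squared distances of the landmarks from their centre. For the same thirty landmarks it therefore scales as a length, and any correction must be a linear one.

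Preparation matters much more. Brief dissection in PBS should change little, but fixation, particularly with Bouin's solution, can shrink such soft tissue considerably, though not every lab finds the same effect. In air, evaporation and loss of fluid support can also make the vesicles sink inward. All twenty heads share this history, so they could agree closely and all be too small. Nothing within the collection supplies the living size.

We must therefore estimate the loss. Firm adult tissue may lose only several percent of its length in fixative, but a delicate embryo given both treatments and scanned in air could plausibly lose 15 to 35 percent. Taking 25 percent as the working value means dividing by 0.75. Our tolerance helps here, because that choice stays within ten percent of the truth for actual shrinkage of about 18 to 32 percent.

Multiply their mean centroid size by 1.33 and specify that for the target, using the same thirty landmarks. Record the factor as an assumed correction for 25% linear shrinkage. I am confident that the heads need scaling up, but only moderately sure this lands within ten percent, because the factor is an estimate.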